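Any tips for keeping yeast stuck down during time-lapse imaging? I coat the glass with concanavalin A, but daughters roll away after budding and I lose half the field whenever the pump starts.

Losing half the field suggests a weak coat plus a pressure surge, so I'd tackle both.

- Clean the glass with plasma or 1 M NaOH, rinse well, and coat with freshly thawed ConA at 1 to 2 mg/ml for 20 to 30 minutes. Include 1 mM each of calcium and manganese chloride in phosphate-free solution, since binding needs both metals.
- Settle cells for 10 minutes in synthetic medium, as YPD hinders attachment, then rinse gently.
- Prime the tubing, clear bubbles and ramp up over a minute, ideally with a syringe pump. Choose fields once it's running.

Daughters often never touch the coat, so for movies spanning divisions, use a 1.5 to 2% agarose pad made in medium. If you also need medium switches, a CellASIC yeast plate holds them under a low ceiling.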